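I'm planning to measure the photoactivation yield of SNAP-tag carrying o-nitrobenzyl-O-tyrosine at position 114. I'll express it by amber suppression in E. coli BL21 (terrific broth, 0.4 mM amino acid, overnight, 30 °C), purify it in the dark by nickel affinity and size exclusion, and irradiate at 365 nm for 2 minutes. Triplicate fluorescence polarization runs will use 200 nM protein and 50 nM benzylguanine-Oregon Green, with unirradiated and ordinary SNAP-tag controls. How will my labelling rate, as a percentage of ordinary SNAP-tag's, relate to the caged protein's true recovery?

Let's imagine we get a reproducible but misleadingly low recovery. The dark sample is inactive, ordinary SNAP-tag labels quickly, and the protein looks pure. Working backwards, we need something that is full length and blocked at position 114, yet cannot be opened by light.

That takes us to expression. E. coli has nitroreductases that can convert the nitrobenzyl cage to aminobenzyl. Photocleavage needs the nitro group, so the reduced protein keeps its bulky block permanently. It copurifies on both columns, counts towards our 200 nM, and looks properly caged in the dark control. Ordinary SNAP-tag has no cage to reveal the problem.

How much would matter? A few percent would not, but we are leaving the cage overnight in a dense, probably oxygen-limited culture with its reductases intact. A loss of tens of percent is a reasonable rough expectation, although the fraction must be measured. With protein in excess, the labelling rate roughly tracks active protein concentration. If half were reduced, perfect photolysis of the remainder would give about half the normal rate. The polarization plateau could still look normal, because 100 nM active protein can consume all 50 nM of dye.

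Two minutes of light might also leave some intact cage, depending on the lamp. That is a real part of the photoactivation yield, and we can identify it by extending irradiation until activity levels off.

So our percentage will probably underestimate the recovery of correctly caged protein, while still describing the usable activity of this mixed preparation. We should run intact mass spectrometry before and after irradiation: the true cage is 135 Da above the tyrosine form, whereas the amine is 105 Da above it and survives illumination. We can then divide our relative rate by the initially intact fraction, and limit reduction with shorter expression or a nitroreductase-deficient host.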